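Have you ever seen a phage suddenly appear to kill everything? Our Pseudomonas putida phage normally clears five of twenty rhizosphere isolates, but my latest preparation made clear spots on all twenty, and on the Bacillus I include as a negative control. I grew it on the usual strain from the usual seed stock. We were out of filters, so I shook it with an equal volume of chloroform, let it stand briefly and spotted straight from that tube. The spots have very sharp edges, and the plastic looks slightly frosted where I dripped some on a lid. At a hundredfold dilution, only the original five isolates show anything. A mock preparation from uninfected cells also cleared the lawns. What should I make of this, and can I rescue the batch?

This is almost certainly chloroform carryover. It kills bacteria indiscriminately, leaves sharp-edged spots and frosts polystyrene, and your mock shows that the clearing needs no phage. The hundredfold dilution shows that your phage is alive with its usual host range, so the batch should be fine once cleaned up.

1. Centrifuge it in a chloroform-compatible tube, such as polypropylene, at about 4,000 g for 10 minutes.
2. Transfer the upper aqueous layer, leaving a generous margin above the interface. Spin and transfer again.
3. Let dissolved chloroform evaporate from a shallow layer in a loosely covered sterile glass vessel in the fume hood for an hour or two, swirling occasionally.
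4. Treat the mock identically, then spot both, neat and diluted, on the usual host and the Bacillus. The batch is ready when the mock clears neither and the phage clears only its host.
5. Retitre, since chloroform can cost some infectivity, and store at 4 °C.

If the mock still clears, air both longer or dialyse against SM buffer. Working from the hundredfold dilution is also fine if the titre allows.

Next time you're out of filters, pellet the cells first and use just 1 to 2% chloroform, then spin again and take the supernatant. Count an isolate as a host only when dilutions give individual plaques.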